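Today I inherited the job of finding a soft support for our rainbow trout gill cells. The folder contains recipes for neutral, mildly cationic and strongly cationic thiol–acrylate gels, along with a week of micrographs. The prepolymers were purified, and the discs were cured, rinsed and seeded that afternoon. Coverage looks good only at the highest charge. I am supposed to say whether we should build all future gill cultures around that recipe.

I cannot reject the other recipes yet, because nobody purified the gels after curing. Unbound polymer or solvent might be keeping cells off, with strong charge making up for it. That explanation is unproven, and I have no evidence for fish cells, so I need a direct comparison.

I will dialyze discs of each recipe for several days in a large water bath, replaced daily, then give them an hour in 70% ethanol. I also need rinsed discs and undialyzed discs given ethanol, all ready together. After washing three times in sterile PBS and equilibrating in medium, I will seed them and plastic controls at our usual trout temperature.

I want counts after a few hours, then density and shape on days 3 and 7. I will compare cationic-to-neutral ratios and test the charge-by-treatment interaction across independent cultures. If neutral coverage catches up, charge is optional. If it stays poor despite longer dialysis, these cells may need charge or adhesive motifs. I must also check whether soaking changes stiffness or swelling.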